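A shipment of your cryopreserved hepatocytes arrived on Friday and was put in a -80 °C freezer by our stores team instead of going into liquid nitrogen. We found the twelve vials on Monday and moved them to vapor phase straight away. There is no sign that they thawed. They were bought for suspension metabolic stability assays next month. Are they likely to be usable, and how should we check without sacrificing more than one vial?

They may well be usable for suspension assays, but test before relying on them. A weekend at -80 °C can reduce viability and recovery even without thawing. Keep them in vapor phase, where they should not deteriorate further.

All twelve had the same exposure, so one vial is a reasonable test. Thaw it at 37 °C for about 90 to 120 seconds, until only a sliver of ice remains, and pour it into 50 mL of warm thawing medium. Spin as the product sheet directs (typically 100 g for 10 minutes for human cells), resuspend gently and count with trypan blue. Compare both viability and viable yield with the certificate of analysis, because the spin removes dead cells and can hide losses.

Use the same suspension for your normal assay, typically 0.5 million cells/mL with 1 µM substrate, sampling over two hours. Include midazolam for CYP3A and 7-hydroxycoumarin for conjugation, or match the certificate's substrates and conditions if you lack historical data. Recheck viability at the end, since damage can show up late.

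I would go ahead if initial viability is around 80% or better, with yield and activity close to expected. If only yield is low, allow more vials per run. Poor viability or activity means replacing them, so test this week and send us the results and lot number.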